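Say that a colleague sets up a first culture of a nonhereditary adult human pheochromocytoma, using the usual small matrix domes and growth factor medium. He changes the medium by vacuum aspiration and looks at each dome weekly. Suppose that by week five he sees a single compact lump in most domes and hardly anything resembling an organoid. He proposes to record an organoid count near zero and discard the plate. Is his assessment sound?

Pictures like his arise when the cells in the dome form a web and then contract into a dense cluster, as they often do in these first platings. The organoids are expected elsewhere, outside the matrix, starting at around two weeks or later. He has not looked there, so his count cannot show that the culture failed.

He should scan each well from wall to wall at 4×, covering both the floor and the gel's depth. Outside organoids, any inside organoids and clusters each need their own tally, with a common size threshold and with aggregates from plating excluded. He should also replace the vacuum line with gentle pipetting from a clear area, and examine that medium before disposal.

Week five is too soon to give up, since first passage can take nine weeks. The lump is worth keeping too, as such clusters express markers similar to the organoids' and contain scattered chromaffin cells.

He should continue the culture, then collect the medium, floor rinse and dissolved dome, and passage organoids and clusters together.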